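Can a reading repeat closely and still depend on which instrument took it? Spectrometers that estimate crop water from reflected light can disagree when their optics differ, even after referencing to a white panel, possibly because of stray light and dark signal. Replicates on one unit miss this, as replicates miss any influence that they all share.

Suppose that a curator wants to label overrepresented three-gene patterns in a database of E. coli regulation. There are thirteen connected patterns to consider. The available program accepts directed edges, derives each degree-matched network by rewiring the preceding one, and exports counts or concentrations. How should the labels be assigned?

Think of a rewiring chain as one spectrometer, and of its networks as replicate readings. Their shared history can keep them so alike that ordinary patterns appear extreme and receive false labels. The resemblance stops at the remedy. Instruments can be calibrated to a common scale, whereas a chain has no fixed offset to subtract, and its mean may err either way.

The curator should first choose the statistic. Concentration is a pattern's fraction of all connected triples, and because rewiring changes their total, it can indicate enrichment where counts do not. Next come at least four chains with different seeds, since one run of even 10,000 networks may not reproduce. Their histograms and empirical p-values should be compared, using a threshold of 0.05/13. Disagreement calls for more switches before and between samples, and any pattern whose verdict still varies should be labelled unresolved.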